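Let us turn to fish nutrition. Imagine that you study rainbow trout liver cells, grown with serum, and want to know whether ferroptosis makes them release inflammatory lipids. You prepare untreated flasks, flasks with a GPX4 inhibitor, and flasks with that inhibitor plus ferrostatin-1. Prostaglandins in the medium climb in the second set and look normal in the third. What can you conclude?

You cannot yet credit ferroptosis. Ferrostatin-1 can turn down prostaglandin release in healthy mouse cells, and for trout you will have to check. So run everything again, adding flasks with ferrostatin-1 alone. Does induction still multiply the concentration by the same factor over that baseline? Then your question remains open. If the factor clearly shrinks to about one, you have support.

Also incubate medium with no cells. Live cells consume its oxylipins, and dead cells leave them behind. Your induced flasks must beat both that medium and the untreated flasks before you claim release.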